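When you measure autophagic flux with bafilomycin A1 and probe the same lysates for Beclin 1 phosphorylated at serine 90, it is natural to expect a lysosomal block to leave this upstream starvation signal alone. Instead, the routine treatment of 100 nM for 3 hours induces S90 phosphorylation in fully fed cells. This happens with endogenous Beclin 1 in HeLa cells and with Flag-Beclin 1 in MCF7 and U2OS cells. Fed cells given bafilomycin are therefore not a negative control for phosphorylation, and using them as the reference can understate the starvation response.

In HeLa cells, the drug effect requires reactive oxygen species, and the scavenger N-acetylcysteine blocks it. Inhibition of the vacuolar ATPase is a likely source of these oxidants, but that link isn't proven. The kinases MK2 and MK3 drive most of the starvation response at S90, but the enzyme responsible for the drug response is unknown.

Run fed and HBSS-starved cells, each with and without bafilomycin, so that you can read flux from the paired lanes and signaling from the drug-free ones. Without the drug, phospho-S90 is minimal in fed HeLa cells, appears within 30 minutes of starvation and rises over 2 hours. The fed baseline isn't always blank, however. MCF7 cells expressing Beclin 1 from a retrovirus show the band in normal medium, possibly from high expression.

As a separate control, pretreat fed cells with 5 mM N-acetylcysteine for 1 hour, then culture them with and without bafilomycin. This blocks the drug-induced band in HeLa cells and is the place to start in other lines. Keep it out of your main comparison, since its effects on flux and on the starvation signal aren't established.

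Bafilomycin remains a standard way to measure LC3-II turnover. The phosphomimetic S90E mutant raises basal autophagy, so the drug might inflate basal flux estimates, although that bias isn't established. Don't assume that the drug effect is absent at other doses, exposure times or phosphorylation sites, with other lysosomal inhibitors, or in primary cells and animals.

To gauge the effect in your own cells, compare the ratio of phospho-S90 to total Beclin 1 in fed cells with vehicle, fed cells with your usual bafilomycin treatment, and starved cells with vehicle. Whatever exposure you use for flux, judge starvation signaling at S90 from the drug-free lanes.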